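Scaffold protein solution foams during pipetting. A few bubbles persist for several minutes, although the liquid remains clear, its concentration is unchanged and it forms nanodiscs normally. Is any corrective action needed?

No corrective action is needed. Scaffold proteins are amphipathic and readily stabilise bubbles, so a few that linger are expected. A clear solution, unchanged concentration and normal disc formation show that the protein is fine, and you can keep using it.

To reduce bubbles, pipette slowly with the tip submerged, dispense against the tube wall and avoid blowing out the last bit of air. Reverse pipetting helps with accurate volumes, and a brief spin will clear bubbles before an absorbance reading. Avoid vortexing, since heavy, repeated foaming can denature protein.

Look again only if you see cloudiness, a falling concentration or a growing void peak on size exclusion. In that case, spin the stock hard for ten minutes and remeasure it, or thaw a fresh aliquot.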